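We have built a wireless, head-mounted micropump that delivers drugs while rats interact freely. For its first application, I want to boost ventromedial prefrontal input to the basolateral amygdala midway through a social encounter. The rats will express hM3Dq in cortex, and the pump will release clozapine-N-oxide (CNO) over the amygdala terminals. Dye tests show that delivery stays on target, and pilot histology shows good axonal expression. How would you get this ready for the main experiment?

A receptor that excites a neuron's cell body can still reduce transmission from its terminals. With hM3Dq in your projection, tentatively expect CNO to shrink evoked currents by around a third. Perfectly placed drug could therefore deliver partial inhibition. That estimate has only slim support from slices, and findings elsewhere are mixed, so test your construct before mounting pumps.

Give rats about six weeks to express channelrhodopsin with or without hM3Dq. In amygdala slices free of prefrontal cell bodies, record currents near 100 pA at −70 mV in picrotoxin, using flashes paired at 50 ms every 30 seconds. Follow five stable minutes with 10 μM CNO. From the closing five minutes, compute 100 × (CNO − baseline)/baseline and test for change in either direction. If the first response falls while the second-to-first ratio climbs, release has probably dropped. Receptor-free slices should hold steady.

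Use the pump for activation only if responses increase, then compare CNO with vehicle in both expression groups and score locomotion. Otherwise, consider targeting the cell bodies retrogradely, which needs separate validation and may engage collaterals.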